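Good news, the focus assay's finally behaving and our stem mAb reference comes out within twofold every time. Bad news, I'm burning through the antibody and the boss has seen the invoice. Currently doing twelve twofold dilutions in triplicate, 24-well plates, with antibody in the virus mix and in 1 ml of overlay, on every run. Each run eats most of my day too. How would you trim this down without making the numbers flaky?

Move to 96-well plates with 100 μl of overlay, and run eight threefold dilutions in duplicate. The overlay is where most of your antibody goes, so the smaller wells save about tenfold, and the leaner layout brings that to roughly twentyfold while covering the same range. Keep antibody in the overlay at the same concentration, because a stem mAb can work largely by limiting spread, and removing it can raise the IC50 around tenfold.

Center the series on your usual IC50, keeping both plateaus, and fit a four-parameter curve. If your top few doses always give complete inhibition, start lower, since the top dose alone takes two thirds of the antibody in a threefold series. Keep six to eight virus-only wells per plate, as every point depends on their mean, plus a couple of uninfected wells.

Retitrate the virus for the new format, aiming for about 50 to 100 separate foci per well. If they merge, fix a little earlier, then hold that time constant. Methylcellulose is awkward in small wells and Avicel is easier, but treat a switch as another change to validate. Fill the outer wells with PBS if you see edge effects.

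To save time, try dropping the preincubation: adsorb virus alone for an hour, then replace it with overlay containing antibody at the full final concentration. This relies on blocked spread, so count only multicellular foci, with a fixed threshold such as five cells. It may not hold for every stem mAb or strain, so check it against your current method in triplicate, and don't assume it works for attachment-blocking antibodies.

If you keep the preincubation, make one dilution series in a separate plate and use it for both the virus mix and the overlay, allowing for their different dilution factors. Use a multichannel throughout, refrigerate fixed plates in PBS to stain in batches, and count from images with fixed settings. Single-use virus aliquots and small antibody aliquots help keep runs consistent.

Before switching, run both formats side by side on three separate days. Accept the new one if the IC50s agree within twofold without a consistent shift, and keep one reference curve in every run. If duplicates are noisy, restore the third replicate first. If you can't image 96-well plates well, use 48-well plates with 250 μl, or stay in 24-well plates with 0.5 ml and the shorter duplicate series, which still saves about fourfold.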